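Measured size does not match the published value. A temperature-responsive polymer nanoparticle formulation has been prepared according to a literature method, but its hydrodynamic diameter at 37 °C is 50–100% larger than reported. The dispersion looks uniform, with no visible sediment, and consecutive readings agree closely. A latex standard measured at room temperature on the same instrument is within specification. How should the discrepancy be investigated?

My best bet is that the particles form small, stable clusters when warm, which can look uniform and give repeatable readings. First, though, check that you are comparing the same quantity, since a Z-average can easily be 50–100% above a number-weighted diameter. Match the published medium, pH, concentration and heating rate too.

The quickest test is to measure a fresh aliquot from 25 to 45 °C in 2 °C steps, allowing five minutes at each, then cool it and remeasure.

If size and count rate rise together at the transition, suspect clustering. Dilute tenfold while cold and try lower salt.

If the polymer is uncrosslinked, also compare slow warming with plunging a cold aliquot into a 37 °C bath. With PNIPAM, faster warming and lower concentration usually give smaller particles. In water the difference persists, so steady readings don't rule this out. In PBS or saline, read promptly, as aggregation can continue for hours.

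If size is still falling at 37 °C and reaches the published value when hotter, the transition has shifted upwards. Check comonomer content and pH, and verify the cell temperature with a probe, which your latex check did not test at 37 °C. Using the room-temperature viscosity would make the size too small, so that isn't the cause.

If preformed particles are oversized even when cold and dilute, remake them, checking surfactant, initiator and crosslinker amounts. Should the difference persist, ask the authors for their heating protocol and raw data.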